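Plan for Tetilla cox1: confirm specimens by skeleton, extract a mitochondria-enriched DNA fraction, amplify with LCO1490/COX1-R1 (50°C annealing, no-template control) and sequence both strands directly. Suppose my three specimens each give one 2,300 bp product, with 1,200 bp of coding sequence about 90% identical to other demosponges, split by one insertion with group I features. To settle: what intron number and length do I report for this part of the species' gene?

Report one intron, a putative group I intron of about 1,100 bp, in the amplified region of Tetilla cox1. The length is the 2,300 bp product minus 1,200 bp of coding sequence. Take the exact figure from the assembled sequence, placing the boundaries where removal of the insertion restores the reading frame and the alignment with intronless sponge cox1.

Could this be a fungal gene? Sponges harbour fungi, the primers are broad, and fungal cox1 often carries group I introns. Neither mitochondrial enrichment nor a clean no-template control would exclude that source. The coding sequence does, however. Fungal cox1 would be far more distant from demosponges, roughly 60–75% identical, whereas these exons match at about 90%. The insertion lies between those sponge exons in the same amplicon, so it belongs to the sponge gene. Obtaining the same single product by direct sequencing from three identified specimens also makes a chance PCR chimera implausible.

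Even if the intron itself resembles fungal introns, that would bear on its evolutionary origin and would not change which genome now carries it.

The entry should read: "The sequenced portion of cox1 contains a single intron of approximately 1,100 bp with group I features, present in all three specimens." Add its insertion position relative to a named reference sequence.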